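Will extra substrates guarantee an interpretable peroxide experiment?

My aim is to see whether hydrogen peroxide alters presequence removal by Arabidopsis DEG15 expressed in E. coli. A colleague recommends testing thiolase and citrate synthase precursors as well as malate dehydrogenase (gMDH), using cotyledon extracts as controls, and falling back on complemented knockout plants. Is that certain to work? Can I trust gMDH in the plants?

For the plant readout, yes. In dark-grown Arabidopsis cotyledons, gMDH processing depends on DEG15 and agrees with thiolase processing. And yes, full-length DEG15 with its C-terminal targeting signal intact restores both in stable deg15 lines.

The in vitro checks are the right ones, but they may not deliver a usable enzyme. Your type of preparation reportedly handles only gMDH, a cut also credited to an unrelated protease. A peroxide effect on that band alone could thus concern the wrong activity.

Start without peroxide, testing the three precursors against active enzyme, inactive enzyme and buffer. If just gMDH matures, add non-denatured wild-type and knockout cotyledon extracts to the comparison. When wild type alone cleaves the other two, your batch is inadequate or wants a plant factor. The extracts aren't bound to settle it, though. If wild type fails or the knockout matches it, you can't judge the batch.

Titrate peroxide in vitro if active enzyme matures all three and neither control does. Otherwise, treat dark-grown seedlings and blot their cotyledons for precursor and mature gMDH and thiolase.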